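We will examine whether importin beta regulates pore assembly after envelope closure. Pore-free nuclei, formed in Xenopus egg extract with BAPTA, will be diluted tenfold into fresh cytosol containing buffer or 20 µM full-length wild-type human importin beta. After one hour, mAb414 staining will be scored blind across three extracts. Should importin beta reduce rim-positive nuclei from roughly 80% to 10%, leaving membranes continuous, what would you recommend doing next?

Let's start with what the BAPTA intermediate buys us. The envelope has already closed, so when we dilute the chelator and pores appear, we are watching insertion into existing membranes. A fall from 80% to 10% with continuous membranes would put the block after fusion, and the buffer arm shows that these nuclei can recover.

We might worry that human importin beta behaves as a dominant negative in frog cytosol, binding nucleoporins but failing to release them. That would need a substantial defect in binding frog Ran or another partner. However, the protein is highly conserved among vertebrates, and human transport factors work with frog machinery. The familiar dominant-negative forms are truncations that have lost Ran binding, whereas ours is full length and wild type. A species artefact is therefore unlikely, and we needn't hold up the work for it.

Then we have the dose. Endogenous importin beta is roughly a few micromolar, so 20 µM is a severalfold excess. That is a reasonable way to tip the balance against RanGTP and sequester nucleoporins, although it leaves open how strongly the endogenous protein restrains assembly.

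Could bound importin beta simply hide the FG repeats from mAb414? It would have to mask most epitopes on several nucleoporins throughout fixation and washing. Its individual FG contacts are weak and transient, so near-complete loss of rims by that route is unlikely.

We would read the result as excess importin beta inhibiting pore assembly after closure, and move on to mechanism. Next, we repeat the rescue with an importin beta titration, with and without RanQ69L-GTP at comparable or higher concentration, including Ran alone. Restored rims would support Ran-regulated release of assembly factors, while persistent inhibition would suggest a Ran-insensitive step, provided our preparation demonstrably responds to Ran. Staining for the Nup107 complex and POM121, with electron microscopy, would then show where assembly stops.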